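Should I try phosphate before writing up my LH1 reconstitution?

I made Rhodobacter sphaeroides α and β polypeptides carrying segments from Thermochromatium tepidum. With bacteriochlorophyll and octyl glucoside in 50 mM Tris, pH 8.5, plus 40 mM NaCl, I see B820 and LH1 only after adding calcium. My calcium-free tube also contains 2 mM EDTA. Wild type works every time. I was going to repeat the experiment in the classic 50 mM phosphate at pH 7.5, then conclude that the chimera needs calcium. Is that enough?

No. The most useful repeat is one with much less salt. A barely stable chimera can assemble weakly without calcium near 0.02 M ionic strength, yet show nothing at about 0.06 M.

Work out I = ½Σcz², with c in moles per litre and z the charge of each ion. Your Tris and NaCl give about 0.055 M. Multiply charged EDTA and its counterions add roughly 0.01 M more. Phosphate would raise the total to at least 0.12 M and precipitate calcium, so another empty spectrum would settle nothing. Wild type is comfortable even in phosphate, which is why it cannot warn you.

Here is what I would do.

1. Dissolve 870 mg Tris base and 442 mg Tris hydrochloride to make 200 mL. This gives about 0.015 M. Add no NaCl, and avoid back-titrating, which introduces ions. If you keep a chelator, use little and count it.

2. Combine your engineered α with its matching β, since a wild-type β may fail as a partner. Add pigment.

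3. Take octyl glucoside from 0.9% through 0.75% to roughly 0.64%, scanning to find the strongest B820.

4. Divide the mixture. Leave one portion alone, give another 5 mM CaCl₂, and give a third 15 mM NaCl to mimic the calcium salt's ionic strength. Bring them all to 4 °C.

5. Measure B820 and LH1 relative to free pigment. Treat wavelength as a separate question, because calcium may boost yield without giving the peak seen in complexes from cells.

6. Repeat with progressively more NaCl. The evidence for these thresholds is narrow and the mechanism is unknown, so your construct needs its own check.

If a weaker band appears without calcium, write that calcium enhances assembly, and state the factor and ionic strength. If none appears, write only that you detected none under those conditions. Should yields stay poor, try the donor's carotenoid, spirilloxanthin, which may help when calcium is present.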